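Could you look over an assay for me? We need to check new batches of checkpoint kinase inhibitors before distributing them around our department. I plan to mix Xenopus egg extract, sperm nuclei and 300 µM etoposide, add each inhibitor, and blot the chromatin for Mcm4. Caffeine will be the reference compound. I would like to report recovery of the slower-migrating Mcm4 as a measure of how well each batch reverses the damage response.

Change the order of addition first. Etoposide that meets decondensing sperm traps topoisomerase II there, and the resulting small nuclei recruit less Cdc7. That defect is checkpoint-independent. Cdc7 ordinarily overwhelms the protein phosphatase 1 (PP1) recruited by the checkpoint, so your assay window would probably depend on both defective assembly and dephosphorylation.

1. Start sperm in extract at 23 °C. Add etoposide or vehicle when microscopy shows nuclei, at around 30 minutes. Set this for each extract, as replication follows shortly.
2. Results vary among laboratories and the timing evidence is only qualitative, so compare dosing at 0, 15 and 30 minutes, with and without 5 mM caffeine. Recover chromatin 40, 60 and 90 minutes after sperm addition.
3. Record nuclear size and probe for topoisomerase II, Cdc7, Mcm4 and PP1. Late dosing should give full-sized nuclei, less trapped enzyme and more Cdc7. Mcm4 may look untreated, so confirm signalling with a marker such as phosphorylated Chk1.
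4. Cut the Mcm4 band's measurement box into equal top and bottom halves, and score 100 × top signal / total signal.
5. Score rescue protein by protein. Restored Mcm4 with persistently low Cdc7 indicates two effects, and does not show that the checkpoint acts alone.
6. For batch testing, use 100 µM aphidicolin plus enough PHA-767491 to reduce the shift only partly, starting near 0.75 µM. This limits Cdc7 while sparing assembly. The combination should remove almost all the shift, and caffeine should reverse that loss.
7. To confirm phosphate removal, add 50 µM PHA-767491 at 60 minutes and sample across three minutes. Expect modest loss in controls and nearly total loss with etoposide. Check PP1 dependence using 1.2 µM inhibitor-2, which should restore the shift under etoposide without restoring replication.

Do not assume this schedule transfers to cells or preformed nuclei, where it is untested.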